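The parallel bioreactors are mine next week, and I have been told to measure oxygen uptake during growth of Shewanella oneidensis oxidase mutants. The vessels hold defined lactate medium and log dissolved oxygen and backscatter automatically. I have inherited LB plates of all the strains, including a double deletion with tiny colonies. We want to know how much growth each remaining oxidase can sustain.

Normally I would suspend the LB colonies and seed the vessels, but a flat trace would then be ambiguous. It could mean an inadequate oxidase, or cells that could not manage a simultaneous switch to defined nutrients and liquid culture. The sensors cannot tell those apart.

So this week I need plates made from the reactor medium, supplements included, plus 1.5% agar. Each strain gets one restreak on them, wild type too, and I will look daily for pickable colonies. Three separate colonies per strain will provide starters, which I will dilute into the vessels at an OD600 of 0.1.

I only know of this behavior in a single mutant of another genus, so I should also seed small flasks at matched density directly from LB and lactate plates. Should the lactate plates alone yield growth, the previous medium is the likely explanation, and I will compare the recovered genome with the parent's for suppressors. Should neither work while wild type thrives, I can reasonably suspect a defect in this medium.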